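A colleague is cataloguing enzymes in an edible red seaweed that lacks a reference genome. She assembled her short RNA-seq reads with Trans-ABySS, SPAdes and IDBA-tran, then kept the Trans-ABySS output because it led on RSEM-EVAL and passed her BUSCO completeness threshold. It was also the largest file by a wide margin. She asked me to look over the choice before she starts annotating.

The winner is also much the largest, and both her checks tolerate redundancy. RSEM-EVAL follows completeness, and its size penalty does not reliably stop duplicated or misassembled contigs. TransRate favors lean, correct assemblies, even fragmented ones, and might invert her ranking. Using either alone largely settles the outcome beforehand. Because labs' findings differ, she should check by running both with matching reads and length cutoffs. She should then count proteins recovered nearly whole on one contig and, among similarly complete, unfragmented candidates, prefer the one with the fewest duplicated BUSCOs.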